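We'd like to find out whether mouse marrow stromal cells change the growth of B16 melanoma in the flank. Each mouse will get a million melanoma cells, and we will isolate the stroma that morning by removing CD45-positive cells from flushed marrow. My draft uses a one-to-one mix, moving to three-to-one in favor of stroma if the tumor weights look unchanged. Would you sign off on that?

Use 10⁵ stromal cells with your million melanoma cells as the main treatment. That one-to-ten mix reduces B16 growth, while your one-to-one mix reduces it only slightly. By two stromal cells per tumor cell, growth resembles that of melanoma alone. Your draft thus begins with an effect that is easy to miss, then responds by moving further from the dose that works.

Your isolation is suitable as it stands, with no need to sort or culture the cells. Findings do differ among labs, so confirm the dose response in your first cohort. From one morning's preparation, give one group 10⁵ stromal cells and another 2 × 10⁶, and give a third group none. All three get the same million B16 cells. Weigh the tumors about two weeks later, expecting partial suppression. The pattern holds for you if the 10⁵ group has smaller tumors than each of the other two.

Replace the three-to-one fallback with a rule to reduce the stroma after any null at a high ratio, and I'll sign off.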